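One green bundle runs into the larval fly brain even when no cells should be labelled. It's the larval optic nerve, which, with a particular eye driver, evades the repressor meant to keep it dark. Nobody knows why. Anyone trusting the repressor could score it as an axon that overshot.

What I take from this reading is that suppression can be uneven, and that overlooking the exception creates a false discovery.

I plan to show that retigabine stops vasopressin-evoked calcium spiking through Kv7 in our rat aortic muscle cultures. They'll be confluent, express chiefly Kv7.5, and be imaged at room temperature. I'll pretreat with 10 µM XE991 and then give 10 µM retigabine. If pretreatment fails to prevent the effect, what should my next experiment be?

I too would be trusting a suppressor on its general reputation. If my channel is XE991's exception, as that nerve is the repressor's, then an off-target action of retigabine would be my overshooting axon. I could spend months on it. Only the pattern carries over, though, and I can't simply exclude the stray signal, because it is the current I'm studying.

Here the exception has a known basis. Kv7.5 needs about 60 µM XE991 for half-block, against 1–5 µM for Kv7.4. At 10 µM, retigabine can return Kv7.5-containing channels to baseline or beyond, while Kv7.4 gains very little. Other groups get mixed results, so I need my own measurement.

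Next, then, comes voltage clamp in vehicle, blocker, and blocker plus opener. After that I'll record voltage alongside calcium while strengthening the block. Channel rescue predicts repolarisation as spiking stops, weakening as block deepens. Calcium channels become my suspect only if retigabine still works with Kv7 current confirmed nearly gone.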